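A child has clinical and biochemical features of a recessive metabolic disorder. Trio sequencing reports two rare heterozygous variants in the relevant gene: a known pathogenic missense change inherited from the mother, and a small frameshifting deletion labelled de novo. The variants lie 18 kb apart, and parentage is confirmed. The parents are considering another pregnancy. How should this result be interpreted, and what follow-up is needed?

This is probably the diagnosis, but the variants have not yet been shown to be in trans. A de novo deletion can arise on either parent's chromosome. Most arise on the paternal copy, which would fit here, but if it is maternal, a second affected allele is still missing.

Confirm the deletion in the trio by Sanger sequencing, and inspect the parental reads for low-level mosaicism or a missed heterozygous call, since callers can overlook an allele beside a repeat. If the father is an ordinary carrier, the variants are in trans and recurrence risk is 25%.

If the deletion really is de novo, establish phase, ideally with targeted long-read sequencing of high molecular weight DNA. Long-range PCR can span 18 kb, although chimeric products can mislead, and droplet digital PCR linkage is another option. Check the existing reads first, because an informative SNP near the deletion may settle it for free.

If the variants are in cis, look for a paternal copy number, deep intronic or regulatory variant using genome and RNA sequencing. Recurrence risk could then be 25%.

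If the deletion is de novo and in trans, and loss of function is an established mechanism, the diagnosis is supported and recurrence risk is low, usually around 1% or less. Paternal germline mosaicism can raise this, so deep sequencing or digital PCR of sperm is worthwhile. Each child still has a 50% chance of inheriting the maternal variant.

Arrange genetic counselling, preferably before conception, and offer prenatal testing for both variants, plus carrier testing for maternal relatives.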